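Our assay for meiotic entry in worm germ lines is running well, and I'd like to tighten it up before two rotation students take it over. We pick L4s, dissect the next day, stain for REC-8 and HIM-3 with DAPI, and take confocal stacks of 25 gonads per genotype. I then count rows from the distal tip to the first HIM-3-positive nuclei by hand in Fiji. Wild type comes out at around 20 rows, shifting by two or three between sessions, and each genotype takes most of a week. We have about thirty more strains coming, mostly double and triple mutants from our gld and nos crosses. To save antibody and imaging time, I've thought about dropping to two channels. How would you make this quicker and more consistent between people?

I'd image less of each gonad and fix the scoring rule in writing, but keep all three channels until you know each strain. Your assay sounds healthy: 20 rows is right for wild type, and a shift of two or three is unsurprising with loose staging and hand counts.

The risk with two channels is a false entry block: gld-1 gls-1 germ cells enter meiosis without detectable HIM-3. This may not extend to your strains, so check each once with phospho-specific SUN-1 antibody (pSUN-1) on spare fixed gonads. A sharp drop in nucleoplasmic REC-8, followed by crescent-shaped nuclei with envelope pSUN-1, means entry even without HIM-3. Ignore isolated pSUN-1 nuclei, which may be dividing.

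Where the markers agree, drop to DAPI and HIM-3 for repeats. Keep REC-8 for strains that are tumorous or have patchy or absent HIM-3, and call entry absent only when nucleoplasmic REC-8 persists throughout, without crescents or meiotic staining.

- Pick mid-L4s by vulval shape and dissect 24 hours later at 20°C. Keep fixation time constant and aliquot one antibody lot.
- Process four to six strains together, always with wild type, and report differences from that day's control.
- Image only the distal 40 or so rows at 40x with 1 µm steps, using saved positions. Take a whole-gonad view when entry is late or absent.
- Start with 10 to 15 gonads per strain across two sessions, saving 25 or more for subtle differences.
- Where HIM-3 is reliable, define entry as the first row in which at least half the nuclei show it on chromosome axes, since a single early nucleus makes a noisy boundary. Rescore some old stacks to link the two definitions.
- Write a Fiji macro that hides the genotype, lets the scorer trace from tip to boundary, and saves the line and its length. Check microns against rows for each strain, because nuclear size and packing vary.

Where rows are disordered, score entry as normal, delayed, scattered or absent. Full 3D nuclear counting is better if you need progenitor numbers, but I'd reserve it for the interesting strains.

Before handing over, have both students score the same 20 existing stacks blind, with REC-8 hidden. Agreement with your calls to within a row or two validates the students, and the two-channel method for those genotypes, without any new staining.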